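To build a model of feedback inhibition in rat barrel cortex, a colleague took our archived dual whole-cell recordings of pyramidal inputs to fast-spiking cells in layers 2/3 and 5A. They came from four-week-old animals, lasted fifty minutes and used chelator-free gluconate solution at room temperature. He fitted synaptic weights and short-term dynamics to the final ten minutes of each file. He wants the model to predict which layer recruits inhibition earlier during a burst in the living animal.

The fitting window could create a difference between layers. In layer 5A, presynaptic dialysis appears to raise release probability despite the absence of chelator. Within 20–30 minutes, EPSPs roughly double, failures become rarer and mild facilitation can disappear. Layer 2/3 inputs stay stable, so the errors will not cancel, and the model will probably recruit layer 5A inhibition too early.

He should align sweeps to pyramidal break-in, drop recordings with access resistance changes above 15%, and plot five-sweep averages normalised to the final ten minutes. He should then fit amplitude, failure fraction and mean EPSP2/mean EPSP1 separately for early and plateau windows, matched across layers. Files begun after a long partner search have no early window. The early fits probably suit a living animal better, but he should run both and report whether the prediction survives.

The presynaptic attribution rests on limited evidence. To check it, we should hold each partner in turn for at least 45 minutes and replace the other. Growth that restarts only with a fresh pyramidal cell would support it.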